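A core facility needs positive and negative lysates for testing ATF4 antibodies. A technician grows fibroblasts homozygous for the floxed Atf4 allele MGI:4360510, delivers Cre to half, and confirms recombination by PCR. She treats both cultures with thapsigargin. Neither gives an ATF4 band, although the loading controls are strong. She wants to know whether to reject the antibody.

**What would most people try first?** They would change antibodies, assuming that the cells without Cre contain ATF4.

**Why might that fail?** This allele's cassette reportedly breaks the first splice donor, making it null before recombination. Fibroblasts are probably affected, although direct evidence is confined to ganglia from one colony.

**What settles the matter?** Sequence the insertion junctions, and blot thapsigargin-treated wild-type cells beside treated Cre-negative homozygous cells, confirming stress independently through PERK phosphorylation. A band only in wild types implicates the allele. If both remain blank, troubleshoot the assay.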